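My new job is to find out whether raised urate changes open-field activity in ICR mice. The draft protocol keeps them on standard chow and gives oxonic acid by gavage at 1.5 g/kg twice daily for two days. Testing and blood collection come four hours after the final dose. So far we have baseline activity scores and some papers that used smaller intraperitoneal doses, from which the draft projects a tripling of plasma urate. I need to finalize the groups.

A quick run could conclude that urate has no effect on activity when urate never rose. This oral schedule can leave it near saline levels at four hours, apparently because uricase inhibition is incomplete. I should plan on a ratio near one, whatever injections achieve.

First I will pilot saline, inhibitor, inosine, and inhibitor plus inosine, with inosine at 1.5 g/kg per dose. Bleeds at about one, two, four and eight hours should reveal any early peak. Even the combination should give only around 120 µM, the bottom of the normal human range.

If I adopt it, my test of urate is the combination against inhibitor alone, with the inosine group showing the precursor's own effects. I also need brain urate, since tissue may not follow plasma.

A precursor isn't always necessary. Oral potassium oxonate at 250 mg/kg daily for seven days can raise urate in Kunming mice, though the accompanying kidney injury could itself alter activity. The evidence is thin and laboratories disagree, so our pilot decides the groups.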